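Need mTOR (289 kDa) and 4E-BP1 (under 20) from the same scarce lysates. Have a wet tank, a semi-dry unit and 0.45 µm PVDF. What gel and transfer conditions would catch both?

I'd run a 4–20% Tris-glycine gradient gel, wet transfer it, and cut the membrane so that each lane gives you both proteins.

1. Load 20–30 µg per lane with a broad prestained ladder. Stop while the dye front is still on the gel.
2. Wet the PVDF in methanol and transfer in 25 mM Tris, 192 mM glycine and 10% methanol at 100 V for 90 minutes with an ice pack. Leave out SDS, which encourages small proteins to pass through.
3. Buy 0.2 µm PVDF if you can, since it retains 4E-BP1 better. Otherwise, put a second 0.45 µm sheet behind the first and probe both.
4. Dry the membrane to improve retention, rewet it in methanol, and cut near 50 kDa.

Try this on spare lysate first, and Coomassie stain the gel afterward to see whether large proteins stayed behind.

If either protein is weak, cut the gel itself near 50 kDa. Wet transfer the top overnight at 30 V in the cold, adding 0.02–0.05% SDS, and transfer the bottom semi-dry at 15 V for 15–20 minutes in 20% methanol. Without gradient gels, pour a 6% resolving layer over a 15% one and split it the same way.

Expect several 4E-BP1 bands at 15–20 kDa, with the more phosphorylated forms running higher.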